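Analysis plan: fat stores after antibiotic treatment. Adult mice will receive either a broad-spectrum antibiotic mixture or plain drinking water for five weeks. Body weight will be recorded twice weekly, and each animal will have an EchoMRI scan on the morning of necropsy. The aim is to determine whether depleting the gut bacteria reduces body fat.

The customary analysis compares scanned fat between arms, but antibiotics can greatly enlarge the caecum. In germ-free mice, caecal contents appear to register inconsistently as fat. The same error here could mask fat loss. This extension to antibiotics is untested, so the plan includes a check.

Neither a body weight correction nor a second scan after caecum removal will be used. The former leaves the fat value unchanged, and the latter can artificially raise it in controls.

1. The primary endpoints will be the weights of the interscapular brown, inguinal white and visceral white depots.
2. One operator will weigh the animal, then excise and weigh the unemptied caecum, which would betray the treatment.
3. Another, unaware of treatment and caecal size, will collect the depots using predefined landmarks.
4. Each depot, in grams, will be regressed on treatment and live lean mass. Total body weight is unsuitable because it includes the caecum.
5. Scanner fat will be graphed against total depot weight. An upward shift or greater spread in treated mice will suggest interference.

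Depots will be reported as an adiposity index, since they omit some body fat.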